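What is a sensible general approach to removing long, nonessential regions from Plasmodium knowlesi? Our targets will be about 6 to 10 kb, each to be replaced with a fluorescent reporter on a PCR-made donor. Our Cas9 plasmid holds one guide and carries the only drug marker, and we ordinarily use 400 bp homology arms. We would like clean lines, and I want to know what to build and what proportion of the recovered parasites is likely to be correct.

Keep your single-guide plasmid, move to 800 bp arms, and put cloning in the schedule.

A central cut will leave your arms 3 to 5 kb away on each side. In organisms where editing drops steeply with distance, that would be discouraging. In P. knowlesi, the edited share of survivors tapers gradually, and longer arms make up much of the shortfall. Your usual design is the weak point, because 400 bp arms that work well at a cut give a low, erratic yield at 5 kb.

1. Choose a guide near the middle of each region, so that neither arm is needlessly distant.
2. Amplify the 800 bp just beyond each boundary and assemble these arms around the reporter.
3. Transfect the donor with the Cas9 plasmid and select.
4. Once the culture has recovered, count the share of parasites that fluoresce. Earlier counts can include signal from unintegrated donor, and a bulk junction band does not measure the share.
5. Isolate clones, and retain those that show both integration and loss of the original sequence.

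Is this sure to work for every target? You can rely on single-cut replacement of about 10 kb being achievable in this parasite without selecting the donor. Where the pattern is known, 800 bp arms clearly outperform 400 bp arms at 5 kb and leave roughly half of the regrown parasites edited. That knowledge rests on one guide at one dispensable locus, however, so I would not promise the same fraction at each of yours. An occasional guide also fails outright. If yours does not cut, replace it, because a longer donor cannot help.

Neither point changes the starting design. Order a central guide and primers for 800 bp arms for your first target, and use the count after recovery to decide how many clones to genotype.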